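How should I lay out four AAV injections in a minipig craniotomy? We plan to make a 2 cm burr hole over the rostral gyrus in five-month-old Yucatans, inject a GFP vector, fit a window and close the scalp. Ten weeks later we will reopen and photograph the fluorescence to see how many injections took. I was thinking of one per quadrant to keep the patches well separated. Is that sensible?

Move all four toward the midline side of the hole. In pigs like yours, lateral sites end up under bone when you reopen after 1–3.5 months, while medial ones stay in view. With one per quadrant, you could count two good injections as failures. The observations are limited, so nobody can give you a frequency or a safe distance from the rim.

Keep clear of the sagittal sinus and the cortical vessels as you inject. Then photograph the surface and mark each site against the vessel pattern.

At ten weeks, find every site from that map before you score anything. Where bone covers one, extend the hole, resecure the window and only then look for GFP. Where a site is exposed but dark, bone is not the reason. Check for an opaque membrane, which sometimes grows beneath the window, and if there is one, remove it and fit a new window.

Use a medial cluster, and count an injection as failed only once you have a clear view of its mapped position.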